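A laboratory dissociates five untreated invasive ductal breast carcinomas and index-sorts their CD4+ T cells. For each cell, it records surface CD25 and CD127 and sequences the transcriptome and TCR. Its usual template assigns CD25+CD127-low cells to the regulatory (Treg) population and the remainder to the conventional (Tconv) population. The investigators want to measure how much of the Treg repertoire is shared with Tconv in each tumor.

A quick two-population result could report sharing between lineages where there is only sharing between Treg-like cells. The reason follows from how clones are counted.

Daughter cells inherit a TCR but can differ in surface phenotype. In breast tumors, CD25+CD127+ cells can carry the activated Treg program, so a clone can straddle the CD127 boundary while remaining Treg-like throughout.

Let r, d and c be a clone's frequencies among CD25+CD127-low, double-positive and CD25-negative cells. If double-positive cells make up a fraction w of the template's Tconv, the pooled frequency is:

q = (1 − w)c + wd.

Summing over clones, Morisita–Horn similarity is:

MH(r,q) = 2Σrq / (Σr² + Σq²).

The numerator expands to 2(1 − w)Σrc + 2wΣrd. Even when Tregs share nothing with CD25-negative cells, the second term can produce overlap. Discarding double-positive cells removes that term but conceals a possible intermediate. The procedure must therefore keep the terms apart.

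1. Retain all three populations, allowing any CD127 level among CD25-negative cells.
2. Establish what d represents in each tumor, because evidence for its Treg-like identity is still sparse. Compared with both other populations, expect Treg-like FOXP3, CTLA4, CCR8, LAYN and TNFRSF9, with detectable IL7R below Tconv levels. High CD40LG, TCF7 and ANXA1 without that program argues for conventional cells.
3. Examine r as well, marking cells with scant FOXP3 and high CXCL13, PDCD1 and IFNG as uncertain.
4. For each patient, give MH(r,c), MH(r,d), MH(d,c) and the clones present in all three. Sum r over clones with d > 0, then separately over clones with c > 0. Show MH(r,q) only as a sensitivity analysis.
5. Weigh lopsided sharing against measured impurity, since 1–3% contamination can place a dominant clone in another population.

These formulas contain no information about time or function, so they establish neither conversion direction nor suppression.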